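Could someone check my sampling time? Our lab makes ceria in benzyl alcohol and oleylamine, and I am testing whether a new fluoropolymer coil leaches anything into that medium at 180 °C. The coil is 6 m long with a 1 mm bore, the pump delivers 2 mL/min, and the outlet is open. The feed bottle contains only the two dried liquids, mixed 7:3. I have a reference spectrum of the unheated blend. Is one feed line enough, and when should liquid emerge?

Most people would pump the blend straight through and divide coil volume by flow rate, and that is right here.

A single stream becomes troublesome when cerium precursor reacts in the hot tube and forms solids that block it. In that situation, co-feeding water and letting it boil helps, apparently because steam pushes the reaction droplets onward. Your bottle contains no cerium, so no oxide can form. Water would only complicate your spectra and your timing.

The volume is πr²L, or π × (0.05 cm)² × 600 cm, which is about 4.7 mL. At 2 mL/min, the mean residence time is about 2.4 minutes. Both liquids boil above your bath temperature, so the estimate is sound, although thermal expansion will shorten it somewhat. Add the volume of any connecting lines.

Confirm the pump rate with a measuring cylinder, and collect the cooled liquid in a secured, vented vial in the hood. Save the first fraction, take another after several coil volumes, and compare both with your reference and with blend heated in glass.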